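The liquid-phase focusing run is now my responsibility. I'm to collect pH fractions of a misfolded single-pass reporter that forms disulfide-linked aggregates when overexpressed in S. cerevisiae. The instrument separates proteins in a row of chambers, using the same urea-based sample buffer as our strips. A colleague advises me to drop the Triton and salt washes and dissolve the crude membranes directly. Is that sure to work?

For dissolving this kind of aggregate, yes. Taken from unwashed membranes, it goes almost wholly into solution. After washes with 1% Triton and high salt, it becomes larger, resists the buffer and stays in the pellet. That loss happens before loading, so using chambers won't prevent it. Sharp focusing is a separate matter that dissolving can't promise, and I'll have extra host protein, so I'll blot the fractions. I'm taking the advice and extracting directly in 7 M urea, 2 M thiourea, 2% CHAPS and the essential 75 mM DTT.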